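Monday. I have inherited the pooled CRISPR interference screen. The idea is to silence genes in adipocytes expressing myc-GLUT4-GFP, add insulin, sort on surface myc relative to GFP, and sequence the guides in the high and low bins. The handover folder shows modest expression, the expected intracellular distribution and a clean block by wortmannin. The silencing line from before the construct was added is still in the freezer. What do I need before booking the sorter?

I should silence about ten known regulators in both lines first, confirming similar depletion. Nothing in that folder shows that tagged GLUT4 responds to gene loss, and it could miss most real effects. I'll divide surface signals by non-targeting controls and regress myc responses on native GLUT4 responses from the freezer line, doing likewise for endogenous transferrin receptor in both. Slopes near one with only replicate scatter mean I can proceed. A flat slope for GLUT4 alone implicates the construct. Important negatives will still need retesting in cells without it.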